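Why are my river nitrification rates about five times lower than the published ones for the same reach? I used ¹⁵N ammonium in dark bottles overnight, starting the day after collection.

My best bet is that your bottles and the published study measure different things. Much river nitrification happens in sediment and biofilms, so water alone can easily give a fifth of a whole-reach rate. Check their methods first. If they used a stream tracer release, cores or a mass balance, your numbers may be fine.

If they also used bottles, I'd consider these causes in order.

1. The calculation may overstate ammonium enrichment. Divide excess ¹⁵N production by the labeled fraction of the whole ammonium pool, since omitting this at 20% labeling gives exactly a fivefold error. Regeneration also dilutes the label overnight, so measure enrichment at both ends and use the average. Make sure your product measurement includes nitrite as well as nitrate.

2. Storage may have lowered activity. A day's wait can deplete ammonium, and chilled water takes time to recover. Start within a few hours of collection, at river temperature.

3. You may have lost particles. Many nitrifiers live on suspended sediment, so use unfiltered water, mix the carboy while filling, and keep the bottles gently turning.

4. Conditions may differ. Season, flow or a wastewater treatment upgrade can shift rates severalfold, and large ammonium additions give potential rates. Compare their temperature, suspended solids and final ammonium concentration with yours.

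After checking the calculation, split one fresh collection into four treatments in triplicate: started immediately with mixing, started immediately without mixing, held for a day and then mixed, and started immediately with mixing at the published ammonium concentration. For the first three, add tracer at about 10% of ambient ammonium, or more if high nitrate would mask the signal. Sample at 0, 3, 6 and 12 hours, filtering and freezing promptly. If accumulation flattens, use the early slope.

If every treatment stays low, incubate intact sediment cores. Multiply your bottle rate by mean depth and add the sediment rate to estimate the total per square meter of riverbed.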